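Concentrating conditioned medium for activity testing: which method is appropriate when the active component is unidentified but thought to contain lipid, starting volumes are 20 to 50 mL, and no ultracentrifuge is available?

Use centrifugal ultrafiltration with a 3 or 10 kDa regenerated cellulose membrane. It retains vesicles, lipoproteins and albumin-bound lipids without concentrating salts, and needs only a benchtop centrifuge. Small unbound lipids can pass through or stick to the membrane, so keep the flow-through.

1. Collect in serum-free medium if the cells tolerate it. If a carrier is needed, use about 0.1% fatty acid-free BSA, remembering that it concentrates too.
2. Clear at 300 g for 5 minutes, keeping any floating lipid, and check that no cells remain. Set aside some unconcentrated medium. Add a 2,000 g spin for 15 minutes or a 0.22 or 0.45 µm filter only if activity survives it, since these can remove large vesicles or droplets that might carry the lipid.
3. Rinse a 15 mL device with PBS to remove preservative. Spin at 3,000 to 4,000 g in a swinging bucket at 4 °C, refilling as needed, until concentrated 10 to 20 times. Allow roughly 30 to 60 minutes per load, and don't let it dry.
4. Pipette gently over the membrane and rinse with a little medium to recover adhering material. Test fresh, and store single-use aliquots at minus 80 °C if activity survives a thaw.
5. Compare starting medium, retentate, flow-through and the two recombined at equivalent original volumes, then try the retentate at higher doses. Process unconditioned medium identically as the control.

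If activity stays in the retentate, a 100 kDa filter or size exclusion column helps distinguish particles from smaller carriers. Size exclusion is more decisive, because these filters retain considerable albumin.

If activity passes through, use C18 solid phase extraction, which suits fatty acids and eicosanoids. Acidify to about pH 3.5, load a conditioned cartridge, wash with water and elute with methanol. Dry under nitrogen and redissolve in a little ethanol, keeping it at or below 0.1% on cells.

If activity disappears from both fractions and recombining does not restore it, suspect adsorption or degradation. Try a Bligh and Dyer extraction of fresh medium in glass, which also tests whether lipid alone is sufficient. Avoid polymer precipitation and freeze-drying whole medium, since residual polymer and salt confound bioassays.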